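A hasty reader, watching fluorescence fall in a crosslinking mixture of tissue matrix, might decide that no bonds were forming. New bonds do glow, but the matrix's own fluorescence drops once enzyme and peroxide are added, possibly through oxidation. A baseline taken beforehand cannot capture that loss.

The same reader might blame the voltage indicator Archon1 when a lamp-lit brain slice fades quickly. Yet lamps excite that protein weakly, and the fading may belong to the tissue. In each case the specimen has an optical life of its own, unfolding in the channel reserved for the target.

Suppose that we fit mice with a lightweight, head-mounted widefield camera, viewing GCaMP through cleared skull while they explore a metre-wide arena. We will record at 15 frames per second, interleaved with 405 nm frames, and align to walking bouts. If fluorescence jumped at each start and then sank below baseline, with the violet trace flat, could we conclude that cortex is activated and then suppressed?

We could not. Setting off, like adding peroxide, can alter the background at the very moment of interest. Here the background is blood, which absorbs light, so less of it could inflate the activation and more could invent the suppression. Because it filters fluorescence instead of adding some, the control needs a steady fluorophore where a gel or slice could simply omit the target.

In conventional widefield imaging through cleared skull, running onset can generate this very sequence in mice expressing only GFP. The jump may come from constricting surface vessels. A flat violet trace is no acquittal, because absorption and penetration differ between wavelengths. Replacing bone with glass largely removes the jump but leaves the decline.

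Whether the portable camera suffers equally needs checking. Mount it on GFP mice with matching expression and surgery, compare bouts of similar speed, and process everything identically. Until the GCaMP response clearly exceeds that control, report the neural contribution as undetermined.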